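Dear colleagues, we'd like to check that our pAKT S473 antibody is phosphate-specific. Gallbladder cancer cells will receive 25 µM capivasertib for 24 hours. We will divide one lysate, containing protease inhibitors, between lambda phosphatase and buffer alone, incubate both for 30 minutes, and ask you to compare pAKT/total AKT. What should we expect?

A ratio taken after a long treatment makes us ask whether its denominator has moved, since that alone can create a difference. A mouse's sucrose preference, for instance, can fall after an injection merely because extra water swells its total intake. Your treatment can likewise shift total AKT, in this case downward, which is why we judge drug against vehicle by downstream phosphorylation and actin.

To mislead you, however, the loss would have to differ between the samples compared. Yours come from one lysate, so whatever AKT the cells lose is missing equally from both tubes.

We'll use pAKT/total AKT as requested. If the antibody is phosphate-specific and the digestion is complete, expect the phosphatase sample's ratio to fall close to background.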